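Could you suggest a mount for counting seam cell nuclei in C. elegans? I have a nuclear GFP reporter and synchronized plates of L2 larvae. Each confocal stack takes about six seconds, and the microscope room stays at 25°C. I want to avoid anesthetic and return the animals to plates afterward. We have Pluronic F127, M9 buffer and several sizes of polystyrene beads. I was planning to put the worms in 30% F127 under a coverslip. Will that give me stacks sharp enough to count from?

Yes, go ahead with plain gel. It falls short with adults, which crawl through it at roughly 120 µm per five seconds and still cover about 24 µm when lightly compressed with 40 µm spacers. Holding them to 1–2 µm takes 30 µm spacer beads that flatten them to half their diameter or slightly less, which they tolerate for short sessions. Your animals are L2 larvae, and larvae stay still in the gel alone, so you can leave the beads out.

1. Dissolve F127 at 30% w/v in cold water, which is 3 g in a final volume of 10 mL. Keep it at 4°C.
2. Pick about ten larvae into 10 µL of M9 on a slide.
3. Apply the cold solution around the drop and onto a coverslip. It gels near 12°C, so finish mounting within two minutes.
4. Lower the coverslip gel side down, pressing only enough to flatten the gel gently.
5. Let the mount set at room temperature.
6. Follow one nucleus in each of several larvae at six-second intervals. Results with this gel are mixed across labs, so use this quick check to confirm stillness and choose your crop. Internal structures can shift a few microns even in a good mount, so register the images if needed.
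7. Collect your stacks, aiming to finish each slide within ten minutes.
8. Lift the coverslip, dissolve the gel in buffer, and pipette the larvae onto a plate.
9. Compare the recovered animals with unmounted siblings to confirm that they move normally.

You can then count the nuclei as you usually would.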